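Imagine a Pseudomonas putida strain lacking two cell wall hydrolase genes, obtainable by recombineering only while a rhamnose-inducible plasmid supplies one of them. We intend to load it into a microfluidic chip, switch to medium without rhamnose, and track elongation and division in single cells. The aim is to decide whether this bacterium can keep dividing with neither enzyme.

A hasty analysis could call the pair essential whatever the chip shows, blaming any continued division on promoter leakage.

Consider how a mutant colony arises. Its probability is the chance of making the edit, times the chance of then surviving the procedure, times the chance that the survivor can keep growing. A product near zero does not identify which factor is small, and only the last concerns viability. Removing the plasmid from the finished strain tests that factor separately and eliminates leakage.

The distinction is real in Vibrio cholerae O395, where Δhnox ΔnosP needs a plasmid for construction but grows almost normally without it. For Pseudomonas, the outcome needs checking.

Passage mutant and plasmid-bearing parent for a few days without antibiotic or rhamnose, and screen about 100 colonies each for loss. Sequence before and after, testing any extra mutation by restoring the gene and by deleting it alone. Deplete, measuring residual enzyme, if only the parent cures or cured cells are very sick or suppressor-dependent. Otherwise, image the null beside wild type and both single mutants in unsupplemented medium.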